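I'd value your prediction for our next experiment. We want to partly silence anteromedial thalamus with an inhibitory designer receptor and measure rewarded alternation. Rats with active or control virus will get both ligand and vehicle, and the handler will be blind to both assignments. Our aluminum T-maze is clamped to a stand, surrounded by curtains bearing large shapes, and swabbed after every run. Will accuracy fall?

Unintentional cueing by the handler would be many people's first thought, but blinding keeps it from favoring a group. I'm more struck by your reliance on a total to which several abilities contribute. Such totals can stay high when one contributor fails, because the rest carry the load. Some Pseudomonas isolates look normal in a general protein-digestion assay, possibly thanks to other enzymes, although more selective substrates reveal large losses.

Your stationary maze is the general assay. Swabbing won't remove dents, edges or reflections, and silenced rats can probably alternate by those. I suspect accuracy will fall little, if at all, tempting you to underrate the nucleus.

Give yourself a more demanding test alongside it. Get a rotatable cross maze, and block the arm opposite the start. While the rat is out between sample and choice, turn the maze 90° or 180° in an unpredictable direction, mixing the angles. Keep the release point and the scoring anchored to the curtains. After about twelve standard sessions, allow at least four drug-free rotated ones, then test both conditions at the same delay, near ten seconds.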